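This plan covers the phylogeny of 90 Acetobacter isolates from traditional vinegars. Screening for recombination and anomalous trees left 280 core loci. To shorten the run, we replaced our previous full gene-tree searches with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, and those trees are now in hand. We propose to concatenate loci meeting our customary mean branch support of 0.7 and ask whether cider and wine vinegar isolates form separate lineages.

The `-alrt 1000` option in the IQ-TREE command means that these trees carry SH-aLRT supports, for which 0.7 is a reasonable starting cutoff after scaling. Speeding up this step becomes a problem when it involves moving to FastTree, whose much higher SH-like supports can let nearly all loci clear an unchanged cutoff. Our `-fast` option shortens the search within IQ-TREE, with model selection and the SH-aLRT test still in place. We will therefore use the existing trees and the customary cutoff without recalibration.

1. We will read the internal branch supports from each tree, keeping the zeros. Their sum will be divided by their number and then by 100 to give the locus score.
2. We will plot the 280 scores, retain loci scoring at least 0.7, and record the fraction retained. Losing a substantial share would be unsurprising among close relatives, because many individual genes contain few informative differences.
3. We will join the retained alignments by isolate name and record the locus boundaries in a partition file.
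4. We will infer the phylogeny with `iqtree2 -s selected.fasta -p selected.nex -m MFP -B 1000 --runs 5`. This provides model selection, ultrafast bootstrap support and five independent searches, from which we will take the tree with the best likelihood.
5. We will repeat that analysis with all 280 screened loci and compare the topologies. Selection by support has not been shown to ensure a more accurate species tree, so conflicts will be reported. If the filter removes very few loci, matching trees will provide little extra reassurance.
6. We will label the tips by vinegar type and check whether cider and wine isolates fall into separate, well-supported groups in both trees.

The final report will list the IQ-TREE version, the support test, the selected models, the cutoff and the proportion of loci that met it.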